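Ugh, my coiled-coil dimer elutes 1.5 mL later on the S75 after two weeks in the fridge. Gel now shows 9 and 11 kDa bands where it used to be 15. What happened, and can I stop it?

It has almost certainly been clipped by a trace of protease, either carried through the prep or from microbes growing in the tube. Shorter rods elute later, which fits the shift. Since 9 and 11 add up to more than 15, the bands are probably overlapping products of different cuts, although coiled coils can run oddly on gels.

That batch can't be repaired, but you can protect the next. Purify quickly in the cold with an inhibitor cocktail and 1 mM PMSF at lysis, and add an ion exchange step before the S75 to remove the protease. Include 1 mM EDTA after any nickel column. Most importantly, flash-freeze small aliquots with 5–10% glycerol on the day you finish and store them at −80 °C. Filter any working stock, add 0.02% azide and use it within a few days.

To check the new prep, leave a little filtered protein at room temperature for two days, with and without inhibitors, and run it beside a frozen aliquot. Clipping that the inhibitors slow means that protease is still coming through.

Before discarding the old sample, get intact masses to map the cuts. If the problem persists, reclone to those boundaries or mutate the vulnerable site. The surviving core may make a better construct, provided it retains the region you need.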